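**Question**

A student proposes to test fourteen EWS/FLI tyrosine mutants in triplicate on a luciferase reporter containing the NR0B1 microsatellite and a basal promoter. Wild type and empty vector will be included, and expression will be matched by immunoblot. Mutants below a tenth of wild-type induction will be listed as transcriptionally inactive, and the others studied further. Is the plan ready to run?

**Model answer**

The plan treats a reduced system as faithful because a strong control works in it. Reduction can remove support that weak interactions need and strong ones can spare. A protein fragment purified in denaturant can keep its strong binding motif working while its weak one falters, possibly through lost local structure.

Wild type could likewise succeed on the excised repeat while mutants that need the surrounding promoter fail. They would be listed wrongly and never examined again.

The plan therefore needs revision. A mutant can be nearly dead on the repeat yet as active as wild type on the native promoter, possibly because other factors there compensate. How commonly is unknown. Add a reporter with about 1.6 kb of native NR0B1 promoter, and test all fourteen on both from the outset. Define inactivity by the replicate range of an EWS-domain deletion, requiring failure on both. Check representatives, including negatives, by depletion and rescue in Ewing cells, where activation may extend to only some targets.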